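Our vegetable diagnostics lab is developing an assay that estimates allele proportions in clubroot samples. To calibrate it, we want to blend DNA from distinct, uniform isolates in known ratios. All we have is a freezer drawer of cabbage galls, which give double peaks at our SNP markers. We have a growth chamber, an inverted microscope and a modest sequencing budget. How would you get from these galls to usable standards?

Raise each standard from all the spores inside one washed host cell. That sounds like another mixture, but the product is usually nearly pure, and it establishes far more often than the customary single spore.

Frozen galls and cabbage are untested, so first propagate your material on susceptible canola for about five weeks at 20°C. Save parental tissue. Give chopped, mature, undecayed galls 90 minutes in protoplast buffer with 1% cellulase and 0.5% pectolyase, gently shaken in the dark at room temperature. Collect sharp-edged, spore-filled cells, discarding leaky or subdivided ones, and wash until no free spores are visible. Release each cell's spores by gentle vortexing with small beads in 100 µL of water for about 12 minutes. Apply them to three six-day-old susceptible seedlings and wait five weeks.

Screen with your markers, then sequence candidates and parent to at least 40×. Filter identically, requiring depth of 10 or more and counting minor alleles from 5%. Keep isolates with at most about 1% of called SNPs mixed. Label them nearly pure, since undetected rare genotypes could affect your lowest calibration points.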